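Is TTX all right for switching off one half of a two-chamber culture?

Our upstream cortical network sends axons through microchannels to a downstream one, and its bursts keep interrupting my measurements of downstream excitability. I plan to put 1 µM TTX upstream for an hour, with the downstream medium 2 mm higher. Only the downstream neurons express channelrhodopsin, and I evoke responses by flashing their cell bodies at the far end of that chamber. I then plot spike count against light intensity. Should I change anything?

Use TTX as you planned. It will stop upstream firing, and your measurement does not depend on the connecting axons.

The choice would be different if you were evoking responses by stimulating axons inside the microchannels. Upstream TTX can wipe out most of those responses even against a counterflow, probably because some reaches the stimulated stretch of axon. In that arrangement you would block upstream glutamate receptors with CPP and CNQX to preserve conduction. Your light acts on downstream cell bodies far from the channels, so a blocked axon inside a channel costs you nothing. TTX also stops the intrinsic upstream firing that receptor antagonists would leave behind.

Record a baseline, add the drug, and maintain your height difference. Leave out the first 20 minutes after pipetting, verify that the upstream electrodes have gone quiet, and run your intensity series. Include a sham medium change so that you can recognize handling effects. You can then read the curve as the light response of the downstream network without upstream spiking input.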